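An entomologist would expect a predatory bug with only one kind of prey available to eat its usual number. Yet bugs given rich food during the previous two days eat far fewer poor prey than bugs kept on those prey throughout. They are probably living on reserves. More generally, an organism's performance today can depend on what it ate beforehand.

**Exercise**

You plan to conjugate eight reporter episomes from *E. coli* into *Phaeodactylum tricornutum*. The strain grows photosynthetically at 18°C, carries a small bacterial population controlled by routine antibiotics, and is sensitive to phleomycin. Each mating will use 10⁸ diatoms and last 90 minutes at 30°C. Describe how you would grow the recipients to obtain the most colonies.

**Solution**

The plan specifies the encounter but leaves the preceding diet open, and the effects of feeding can outlast the food. The diatoms correspond to the bugs, their growth plates to the earlier meals, and mating to the prey test. Treating those plates merely as a source of cells may therefore sacrifice colonies.

Do not borrow the direction from the bugs, whose response falls after rich food. In *Phaeodactylum*, adding 5% LB to ½×L1 growth agar roughly doubles both the harvest and the exconjugants per cell, possibly through a change in physiology. This holds with a small resident bacterial population.

Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the diatoms on this for four days under lights. Check microscopically for bacterial overgrowth, resuspend at 5 × 10⁸ cells/mL, and mate on the same agar recipe.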